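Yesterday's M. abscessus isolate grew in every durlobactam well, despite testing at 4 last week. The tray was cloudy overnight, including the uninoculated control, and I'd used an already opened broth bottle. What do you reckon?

Most likely the opened broth was contaminated. The uninoculated well grew, and overnight clouding is too fast for M. abscessus, so the run is invalid and says nothing about resistance.

Set that bottle aside and repeat with unopened broth, a new tray, a fresh durlobactam aliquot and colonies from a pure plate, alongside your QC strain. I'd expect an MIC of 2 to 8 again.

To confirm the source, incubate some old and new broth overnight, and streak the cloudy control well and your isolate on blood agar. Growth in only the old broth settles it. If both stay clear, suspect the diluent, reservoir, tray or handling. If the isolate is mixed, return to frozen stock. Check any other runs that used that bottle, and aliquot the next one into single-use volumes.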